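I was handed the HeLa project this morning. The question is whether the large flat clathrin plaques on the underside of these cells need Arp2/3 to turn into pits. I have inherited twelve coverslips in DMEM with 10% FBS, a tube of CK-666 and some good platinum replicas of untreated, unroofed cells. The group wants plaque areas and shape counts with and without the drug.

My first instinct is to dose the dishes as they are, but much of the branched actin withstands CK-666 at 2–10% serum. I could mistake weak inhibition for a minor role.

So I need about 18 hours in DMEM with 0.1% FBS, followed by 4 hours of 200 µM drug in L-15 with 0.1% FBS, at 37°C without added CO₂.

That creates another problem, because starved cells already have somewhat more and bigger plaques. My baseline must go through the same media with 0.2% DMSO. I'll put four coverslips in each arm and leave four in 10% FBS. I'll unroof in ice-cold buffer with phalloidin and fix immediately, since half a minute in warm growth medium brings branches back.

How will I know it worked? The serum effect has only been described qualitatively, and cell edges can't tell me what happened at plaques. I'll count the share of lattices contacting branched networks in all three groups, ignoring unbranched filaments. Unless controls keep those networks and most treated lattices lose them, I can't interpret unchanged shapes.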